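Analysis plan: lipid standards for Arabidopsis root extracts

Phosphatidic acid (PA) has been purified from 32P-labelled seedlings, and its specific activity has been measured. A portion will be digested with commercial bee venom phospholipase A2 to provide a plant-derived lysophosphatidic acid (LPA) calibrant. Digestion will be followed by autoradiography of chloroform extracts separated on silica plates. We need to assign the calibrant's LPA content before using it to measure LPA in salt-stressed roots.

The assigned content will be the counts in isolated LPA divided by the PA's decay-corrected specific activity. PA disappearance will not serve as the yield, because the enzyme may carry phosphatase activity that degrades LPA to monoacylglycerol. This product is nonradioactive and the liberated phosphate partitions into water, so the autoradiograph could look clean. An overvalued calibrant would inflate every root measurement.

The phosphatase is inferred and its usual extent is unknown. We will therefore assess our lot in a pilot time course with an enzyme-free blank, counting the input and both phases. Aqueous LPA will be removed into butanol before the remaining counts are attributed to phosphate. The fraction dephosphorylated will be the phosphate counts, less those of the blank, divided by input counts.

Neutral products will be resolved in hexane/diethyl ether/acetic acid (60:40:1) and detected with primuline against monoacylglycerol, diacylglycerol and fatty acid standards. Diacylglycerol would suggest that PA also loses phosphate. Should monoacylglycerol accumulate, we will reduce the incubation time or enzyme dose. The final calibrant will be purified by preparative TLC and checked again by staining.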